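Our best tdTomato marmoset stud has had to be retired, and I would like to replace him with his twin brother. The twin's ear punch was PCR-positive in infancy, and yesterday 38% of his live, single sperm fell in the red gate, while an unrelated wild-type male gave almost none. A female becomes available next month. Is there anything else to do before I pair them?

Yes, confirm that the transgene is his own. Blood cells acquired from his twin before birth could explain the ear result, and limited evidence shows that such non-carriers can also have fluorescent sperm, even with clean gating.

Culture his skin fibroblasts, freeze and thaw them, and grow them for at least five more days to deplete blood-derived cells. Test these and his sperm by transgene PCR, including a host gene and known positive and negative DNA. Pair him if both are positive. If both are negative, expect no transgenic infants, despite the 38%.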